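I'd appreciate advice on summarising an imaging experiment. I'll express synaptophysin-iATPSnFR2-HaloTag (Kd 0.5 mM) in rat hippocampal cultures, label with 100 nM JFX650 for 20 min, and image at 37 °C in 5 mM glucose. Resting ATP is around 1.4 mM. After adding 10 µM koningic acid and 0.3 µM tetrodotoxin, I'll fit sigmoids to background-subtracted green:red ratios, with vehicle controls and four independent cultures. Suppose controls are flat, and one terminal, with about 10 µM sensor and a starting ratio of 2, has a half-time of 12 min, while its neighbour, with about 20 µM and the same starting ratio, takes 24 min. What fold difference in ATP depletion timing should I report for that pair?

The slower terminal has twice as much sensor, and the sensor binds ATP, so the natural question is whether it is buffering the decline. The amounts settle that. At 1.4 mM ATP and a Kd of 0.5 mM, occupancy is about 74%, so the two terminals hold roughly 7 and 15 µM ATP on the sensor. That is about 0.5% and 1% of the free pool. Releasing all of the extra bound ATP would shift a 12 min depletion by seconds, and doubling the time would need a reserve comparable to the whole pool. Even as ATP approaches zero, the added buffering capacity is only about 2% versus 4%.

Expression level also cancels in the background-subtracted ratio, because each sensor molecule carries both the green reporter and the HaloTag. The matching starting ratios are consistent with similar resting ATP, and the flat vehicle controls argue against bleaching or drift producing the decline.

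Report a twofold difference: the second terminal takes 24 min to reach its half-way point, against 12 min for the first, with no correction for sensor concentration.

Call the measurement the half-time of the ATP sensor ratio. Because binding is saturable, the midpoint of a full decline corresponds to roughly 0.3 mM ATP, well below half the resting concentration. Both terminals share that response curve and starting point, so you are comparing the times taken to reach essentially the same ATP level, measured from drug addition.

A suitable sentence would be: "After glycolytic inhibition, two neighbouring terminals reached half-maximal signal loss at 12 and 24 min, a twofold difference in ATP depletion timing." Present the pair as an example alongside the distribution of half-times from all terminals, using the four cultures as your independent replicates.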